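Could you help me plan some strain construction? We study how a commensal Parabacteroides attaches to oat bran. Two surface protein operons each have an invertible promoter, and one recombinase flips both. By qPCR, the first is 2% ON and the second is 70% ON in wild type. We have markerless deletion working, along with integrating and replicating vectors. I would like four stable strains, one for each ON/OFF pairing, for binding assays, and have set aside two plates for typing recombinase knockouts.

Put the recombinase back into one knockout temporarily, on a replicating plasmid, and do your screening after that plasmid is lost. Switching resumes while it is present, and each cured cell keeps its final orientations.

Deletion alone mostly captures what already dominates the culture. If your promoters are independent, ON/OFF cells have a frequency of 0.02 × 0.30 = 0.006. A 95% chance of finding one takes n = ln(0.05)/ln(1 − p), or about 500 independent knockouts. Siblings from one integrant may all be identical.

1. Confirm one markerless deletant, whatever its orientations.
2. Clone the intact recombinase with a working promoter into your replicating vector. An integrated copy would be hard to lose.
3. Introduce the construct and grow under selection.
4. Compare orientation PCRs with the deletant and wild type. Move on when both states of both promoters are well represented. Otherwise, extend growth or adjust expression.
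5. Passage several separate cultures without antibiotic, plate, and patch for sensitive colonies. Keep passaging if few appear.
6. Type both promoters in about 30 cured clones, enough for a pairing present at 10%. Resize the screen from those counts.
7. Restreak several independent isolates per pairing. Confirm by PCR that plasmid and recombinase are gone and orientations hold through passage.

Before the binding assays, sequence the switches, since inverted repeat number can vary and affect transcription. Measure both transcripts in all four backgrounds, because one locus may influence the other. Check settling too, as clumps distort optical density.

Plasmid expression can remove the native bias, but the evidence covers one recombinase in one Bacteroides species, so step 4 is your local test. Expect unequal frequencies. Use allelic exchange if curing fails or a pairing stays missing. Continued switching after curing suggests a second recombinase, which would prevent locking.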